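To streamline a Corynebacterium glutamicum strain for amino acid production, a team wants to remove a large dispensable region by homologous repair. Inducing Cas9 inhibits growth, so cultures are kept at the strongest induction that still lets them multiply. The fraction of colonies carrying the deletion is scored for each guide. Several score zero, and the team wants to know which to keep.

Each scored mutant descends from a cell that was cut, repaired and later grew. Cutting requires sufficient Cas9, whereas growth can wait until the inducer is gone. Hence the concentration that blocks multiplication need not cap induction, and a zero may reflect too little enzyme. Expose uninduced cells to about five times that concentration for one generation, within the Cas9-free parent's tolerance, then plate without inducer and rescore. Whether this rescues guides in this species needs checking, so compare survivors and deletions with the original treatment before dropping any.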